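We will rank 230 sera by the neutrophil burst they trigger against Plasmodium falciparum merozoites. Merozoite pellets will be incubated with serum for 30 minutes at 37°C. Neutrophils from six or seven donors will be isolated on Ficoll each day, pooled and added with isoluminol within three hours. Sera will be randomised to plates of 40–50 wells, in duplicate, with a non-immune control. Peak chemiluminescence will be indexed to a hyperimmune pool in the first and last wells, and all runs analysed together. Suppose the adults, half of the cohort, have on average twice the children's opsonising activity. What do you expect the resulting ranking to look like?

Adults should fill most of the upper half of the ranking and children most of the lower half, with appreciable overlap. Some children will outrank many adults, some adults will respond weakly, and the lowest sera will sit near the non-immune control.

The burst depends on merozoite-bound antibody engaging neutrophil Fc receptors, so greater opsonising activity gives a higher peak. The adults' mean index need not be exactly double, because background and saturation can compress the signal, but neither reverses the order. How much the groups overlap depends on the spread within each, which is usually wide for naturally acquired malaria antibodies.

The main question is whether runs can be combined, since 230 sera in duplicate need roughly a dozen plates and neutrophil responsiveness varies between days. To distort the ranking seriously, that variation would have to survive normalisation and rival the differences between sera. Here, pooling six or seven donors averages out much of it, and indexing to the same hyperimmune pool removes most of the remaining plate-wide shift. Small plates limit timing drift, which the first and last reference wells would reveal. Randomisation also keeps age from lining up with day or plate.

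The remaining noise will swap sera with similar values, so neighbouring ranks should be treated as ties. The broad ordering, including the adults' advantage, should be reliable in the combined analysis.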